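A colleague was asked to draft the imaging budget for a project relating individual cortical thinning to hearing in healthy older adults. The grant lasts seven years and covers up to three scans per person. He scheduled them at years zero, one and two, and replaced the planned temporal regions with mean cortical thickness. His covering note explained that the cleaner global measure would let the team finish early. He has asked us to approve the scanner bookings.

The bookings should be revised. Averaging the cortex trims real between-person slope variance and error by similar proportions, so the substitution probably buys little reliability. Timing matters much more.

For linear change with independent errors, reliability equals S/(S + E/T), with T the summed squared deviations of visit times from their mean. His schedule gives T = 2, to which the middle scan contributes nothing. Years zero, three and six give T = 18 with the same number of scans. For structural measures generally, expect reliability around a quarter over two years and around 0.7 over six, with thickness possibly lower.

He should evaluate both schedules for the mean and the temporal regions, using longitudinally processed archives. For S, he needs the variance of annual percentage slopes from comparable adults with at least four scans over more than four years, after removing nonlinear age, sex and scanner effects. For E, he should halve the variance of percentage differences between rescans days to weeks apart. Regional rankings are unstable, so any change of outcome should hold up across several source cohorts.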